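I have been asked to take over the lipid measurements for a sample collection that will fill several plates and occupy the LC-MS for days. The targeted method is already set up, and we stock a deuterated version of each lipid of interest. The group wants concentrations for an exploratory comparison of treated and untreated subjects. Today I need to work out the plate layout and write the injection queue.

Could I save wells by calibrating once? That would require the analyte-to-standard ratio to stay put all week, and even exact labelled analogues cannot promise that. Sphingolipids worry me most. Should the slope sag 15%, my last samples would read about 15% low, however beautiful the first curve looked.

So I will budget for a full calibration series in 2% albumin on every plate, evenly spaced, plus a closing one. Each injection will use whichever passing curve is closest in time. I will also randomise the groups and scatter six pooled controls through each plate.

For each series, I will regress ratio R on concentration C with 1/C weights, then use its intercept a and slope b to get C = (R − a)/b. Passing means r² exceeds 0.99 and at least six standards fall within 25% of nominal.

I cannot predict which lipids will move, so I will chart slopes and controls over time and compare against calibrating once. I want flat, step-free controls with a coefficient of variation within 25%.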